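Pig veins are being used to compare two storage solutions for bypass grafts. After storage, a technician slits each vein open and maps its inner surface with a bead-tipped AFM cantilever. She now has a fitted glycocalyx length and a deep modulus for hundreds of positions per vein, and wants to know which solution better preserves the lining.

**1. Sorting covered from bare sites comes first. How is it done?**

Fit two Gaussian components to log length and log deep modulus together. The longer, softer component is covered.

**2. Why not average everything?**

Bare cells yield false short lengths and high moduli, so missing coat masquerades as thinning.

**3. What should she compare?**

She should compare each vein's covered fraction and, separately, its geometric mean length over covered sites. Support comes from limited mouse work, so she should verify that her veins show distinct clusters forming spatial patches.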